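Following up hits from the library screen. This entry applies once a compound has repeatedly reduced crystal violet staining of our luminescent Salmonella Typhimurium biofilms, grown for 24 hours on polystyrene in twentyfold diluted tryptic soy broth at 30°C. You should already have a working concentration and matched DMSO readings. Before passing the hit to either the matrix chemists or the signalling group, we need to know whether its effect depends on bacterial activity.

1. Dissolve sodium azide in assay medium, weighing it in the fume hood. For 6% (w/v), make 0.60 g up to 10 mL. This amount is potentially lethal, and all liquids go to designated azide waste.
2. Expose established biofilms to a 0.5–10% series beside azide-free wells, recording luminescence every 15 minutes, preferably overnight. Do not substitute preservative levels of 0.02–0.2%, which can leave cells responsive and make a hit falsely appear independent of metabolism.
3. Select the smallest dose and briefest pretreatment that keep light at background for the whole assay. Lacking pilot data, begin with 6% for 2 hours. Support for this figure is limited, so repeat step 2 whenever species, age, surface or medium changes.
4. Pretreat, then refill wells with hit plus azide, DMSO plus azide, hit alone or DMSO alone. Maintain the full azide concentration in the first pair, since cells recover when it is withdrawn. The second pair provides the essential test of whether dispersal returns.
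5. Incubate for 2 and 4 hours while reading a duplicate plate, to verify suppression in the presence of the hit.
6. Rinse before staining with crystal violet, because acidic reagents turn residual azide into toxic, volatile hydrazoic acid.
7. Subtract blanks and calculate percent remaining as 100 × hit absorbance / matched DMSO absorbance. Confirm that azide alone preserved biomass, since losses would confound the comparison.
8. Score dispersal that is blocked by azide and restored by removal as evidence for a cellular response. Dispersal during verified suppression points to a metabolism-independent effect. If both conditions are negative, test viability and retest the hit on unexposed biofilms, because dead cells or inactive compound could explain it.
9. Consider viable counts and equimolar sodium chloride (5.4% matches 6% azide). Salt stress is substantial, light only approximates ATP, and recovery does not show that all cells survived.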